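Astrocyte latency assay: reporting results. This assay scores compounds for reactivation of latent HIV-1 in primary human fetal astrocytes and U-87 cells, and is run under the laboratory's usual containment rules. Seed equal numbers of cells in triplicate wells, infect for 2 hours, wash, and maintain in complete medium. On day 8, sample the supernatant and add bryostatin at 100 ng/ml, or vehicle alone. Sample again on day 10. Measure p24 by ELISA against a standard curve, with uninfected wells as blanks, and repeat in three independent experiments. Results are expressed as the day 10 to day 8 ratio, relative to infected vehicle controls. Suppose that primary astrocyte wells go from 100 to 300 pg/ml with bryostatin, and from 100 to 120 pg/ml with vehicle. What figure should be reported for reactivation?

Supernatant p24 reflects viral protein released by the infected cells. Bryostatin activates protein kinase C and hence NF-κB, which drives transcription from the provirus. Dividing each well's day 10 value by its day 8 value allows for differences in initial infection, and dividing by the vehicle ratio allows for the rise that occurs without the drug.

Because p24 is measured per well, extra cell division could in principle add to the signal. To explain this result, however, bryostatin would have to produce at least two and a half times as many infected cells as vehicle within 48 hours. Primary astrocytes typically take days to double and slow further as they fill the well over eight days, so growth is not a plausible explanation for a rise of this size.

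The bryostatin ratio is 300/100 = 3.0, and the vehicle ratio is 120/100 = 1.2. Report reactivation as 3.0/1.2 = 2.5-fold over vehicle, or 250% of control. Calculate this for each of the three independent experiments and give the mean and standard deviation.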